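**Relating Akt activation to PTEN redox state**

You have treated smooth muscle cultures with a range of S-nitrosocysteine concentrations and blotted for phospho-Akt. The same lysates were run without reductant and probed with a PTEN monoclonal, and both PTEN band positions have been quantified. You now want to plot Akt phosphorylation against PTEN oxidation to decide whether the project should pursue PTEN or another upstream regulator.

PTEN oxidized by S-nitrosocysteine can be almost invisible to a monoclonal antibody, even one that detects the peroxide product. Oxidized/(oxidized + reduced) then stays misleadingly low while phospho-Akt climbs, and you may dismiss PTEN wrongly.

**Fix:** Rebuild the horizontal axis. Take R as the reduced band divided by total lane protein, never by summed PTEN. Plot phospho-Akt against 100 × (1 − R_dose/R_untreated).

**Verify:** Clear any excess alkylator, then incubate thirds of every SDS lysate with vehicle, 20 mM ascorbate or 20 mM DTT (30 minutes, 25°C, dark). Stop with non-reducing sample buffer containing 100 mM maleimide and blot them together. DTT should bring all doses to the same level. Otherwise, suspect protein loss, irreversible oxidation or incomplete reduction. Restoration by DTT alone favors a disulfide, provided the ascorbate works on a known S-nitrosothiol.

**Cautions:** Support for this effect is limited to one antibody in rat smooth muscle. The ratio remains usable if your resolved bands sum to the DTT signal throughout. A correlation with phospho-Akt does not establish causation.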